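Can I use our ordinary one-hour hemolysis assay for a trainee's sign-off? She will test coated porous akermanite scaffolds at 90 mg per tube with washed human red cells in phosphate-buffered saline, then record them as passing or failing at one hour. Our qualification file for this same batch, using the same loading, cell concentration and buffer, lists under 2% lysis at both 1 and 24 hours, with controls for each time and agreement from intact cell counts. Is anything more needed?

Yes, use the ordinary one-hour assay, with nothing added. A short incubation causes trouble when it is the only evidence behind a general claim about an akermanite scaffold, because some that pass at one hour lyse many cells by the following day. Your file already covers that interval for this batch under the very conditions she will use.

Have her set up triplicate scaffold tubes, untreated cells, water-lysed cells and scaffold blanks without cells. After an hour at 37 °C, she should pellet the cells and spin the supernatant a second time. For each tube, she takes the absorbance at 541 nm, subtracts the absorbance at 700 nm, and removes the matching blank value.

She then divides the difference between sample and untreated control by the difference between water-lysed and untreated controls, and multiplies by 100. Up to 2% is conventionally non-hemolytic, while anything above 5% is hemolytic.

If her controls behave and the scaffolds read 2% or less, record a pass at one hour and sign her off.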